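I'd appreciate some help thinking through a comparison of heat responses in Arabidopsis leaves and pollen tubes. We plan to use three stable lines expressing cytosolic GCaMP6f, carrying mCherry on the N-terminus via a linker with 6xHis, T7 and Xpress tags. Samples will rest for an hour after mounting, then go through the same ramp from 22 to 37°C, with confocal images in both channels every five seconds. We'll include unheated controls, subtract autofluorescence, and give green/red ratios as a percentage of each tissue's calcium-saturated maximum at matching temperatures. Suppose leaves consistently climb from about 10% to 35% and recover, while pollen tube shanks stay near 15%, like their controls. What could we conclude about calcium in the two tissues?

Let's imagine that we report a tissue difference, it proves wrong, and every control looked fine. Which step could have hidden the error?

We might start with the fusion. Putting mCherry near the M13 peptide could alter affinity or cooperativity, and a saturated maximum wouldn't reveal that. But the tagged linker provides a spacer, and both tissues contain the same protein. A modest shift would change the concentration that 35% represents without creating a transient in only one tissue. To hide a response, the sensor would have to be nearly unresponsive or already saturated in pollen. At 15% of a measured maximum, it has plenty of headroom and probably sits within its working range.

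Next we have heat itself, which our unheated controls never experience. The temperature-matched maxima correct for brightness changes in mCherry and calcium-bound GCaMP, though not fully for changes in affinity or cytosolic pH. Those effects would have to more than triple the normalized signal in leaves, then reverse, while leaving pollen flat. Small offsets are plausible, but that whole pattern is unlikely, especially if the leaves recover while still warm.

Finally, we could have looked in the wrong place or too slowly. Pollen tubes concentrate their calcium signalling at the tip, and five-second sampling can miss brief spikes. That limits our claim, but a sustained, leaf-like rise in the shank would span many frames and be obvious.

We can therefore conclude that this ramp causes a transient rise in cytosolic calcium in leaves, with no comparable rise detectable in pollen tube shanks. We shouldn't translate 10% to 35% into a 3.5-fold concentration change, because the sensor is nonlinear, or infer from 15% versus 10% that resting calcium is higher in pollen. Whether the tips respond, or pollen senses heat in some other way, remains open.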